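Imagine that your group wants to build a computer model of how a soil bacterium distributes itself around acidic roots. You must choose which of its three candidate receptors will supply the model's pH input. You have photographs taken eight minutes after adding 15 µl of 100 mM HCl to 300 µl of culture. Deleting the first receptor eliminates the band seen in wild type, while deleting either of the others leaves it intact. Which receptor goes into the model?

Before choosing, watch each strain meet a small, sustained gradient while the surrounding pH stays put. Use a microinjection needle with 25–100 mM HCl, delivering about 0.4 picoliters per minute into 270 µl. Film at 30 frames per second from five seconds before insertion to 30 seconds after, at least three times per strain. Count swimmers near the tip as a percentage of the starting mean. Wild type should leave in around ten seconds, and motile cells lacking chemotaxis should stay.

Do this with combined knockouts as well. If receptors two and three back each other up, only their joint deletion will stop escape, and your model needs both.

Why distrust the photographs? That dose averages almost 5 mM and can acidify the entire chamber, which you can check by titrating the medium. Receptor one might matter during prolonged acid exposure yet be unnecessary for fleeing. Complementation, a salt control and extra buffer could all look reassuring, because none separates gradient from background. You would then fit every parameter around the wrong protein. The photographs may prove right, but build on the movies.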